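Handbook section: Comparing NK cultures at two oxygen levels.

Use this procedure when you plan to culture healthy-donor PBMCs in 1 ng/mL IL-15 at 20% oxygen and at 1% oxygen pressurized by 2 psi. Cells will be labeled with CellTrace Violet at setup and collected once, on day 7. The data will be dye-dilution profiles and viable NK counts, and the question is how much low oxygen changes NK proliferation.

Keep the single day-7 collection. An earlier harvest is needed when the aim is to detect suppression of CD107a and IFN-γ against K562, which is present in these cultures on day 3 and gone by day 7. Here the endpoint is proliferation, for which a week is appropriate.

1. Label each donor's PBMCs as one batch before splitting them, so that both arms begin with the same dye intensity.

2. Seed equal numbers and feed both arms alike, because differences in density or IL-15 supply would affect growth.

3. Include a labeled, nondividing reference and an unlabeled sample to locate generation zero and the limit set by autofluorescence.

4. Leave the cultures until day 7, giving divisions time to accumulate into distinguishable peaks.

5. Stain for viability, CD3 and CD56, and add counting beads. Gate on live CD3-negative, CD56-positive cells so that dividing T cells do not enter the profile.

6. Compare generation distributions and NK counts within each donor, and report the paired day-7 differences as the effect on proliferation.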